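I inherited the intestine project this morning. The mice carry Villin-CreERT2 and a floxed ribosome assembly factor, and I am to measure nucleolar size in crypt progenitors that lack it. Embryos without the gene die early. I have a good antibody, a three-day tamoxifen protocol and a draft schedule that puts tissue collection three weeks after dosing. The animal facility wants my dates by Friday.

Which cells would I be measuring at three weeks? Progenitors probably cannot live without this factor. If they die, any stem cells that escaped recombination will rebuild the lining, and I could find healthy, antibody-positive crypts and wrongly blame the Cre. The protein may be gone within days, so the share of negative cells could peak early and then drop.

I will book a pilot first. Gut turns over quickly, so I will take tissue daily from the final dose through day 4, with tamoxifen-treated Cre-negative controls. At each point I will count progenitors per crypt and crypts per length of intestine, score the fraction of progenitors lacking the factor, and run TUNEL. Progenitor number multiplied by negative fraction gives my usable yield.

The main cohort gets the first day on which most progenitors are negative while their numbers still resemble controls. I do not know this protein's lifetime, so I will extend the series if numbers hold and staining is still fading. Every mouse used for nucleolar measurements will also get its own depletion stain.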